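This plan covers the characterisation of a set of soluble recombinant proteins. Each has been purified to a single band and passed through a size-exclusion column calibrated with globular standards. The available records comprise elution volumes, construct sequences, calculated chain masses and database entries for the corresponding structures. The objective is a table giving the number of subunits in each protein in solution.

Rationale. An integer ratio of apparent mass to chain mass will not count as confirmation, even when the database agrees. Elongated particles read high, compact or dissociating ones read low, and calibration can be uncertain by roughly 25%. A hexamer can therefore elute where a crystallographic tetramer is expected.

Sample identity. Every construct will be aligned with the sequence used for its structure. Cysteine differences will be flagged, since even one substitution between strains can alter assembly. How often this happens is poorly established, so all samples will undergo reducing and non-reducing SDS-PAGE. Disulfide-linked dimers will trigger native mass measurements with and without DTT, or on a variant lacking the cysteine.

Primary outcome. Subunit number will be the directly measured mass of each species divided by chain mass, preferably from two techniques. Native mass spectrometry will span approximately 0.2–40 µM in volatile buffer, with abundances regarded as relative. Mass photometry will be run near 100 nM and will not be used to exclude species below 30–40 kDa. Multi-angle light scattering values will be regarded as averages wherever species overlap.

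Stability of the outcome. Both concentration and time since dilution will be varied. Changing populations will be classed as equilibria, with dimerisation fitted to Kd = [monomer]²/[dimer]. Unchanging mixtures will be classed as possibly trapped, covalently or kinetically.

Supporting analyses. Any small-angle X-ray data will be fitted across the full curve as mixtures that include non-crystallographic assemblies. Forward scattering will not decide an assignment, because it averages species and inherits concentration errors. AlphaFold Multimer will only nominate candidates. Several copy numbers will be tried, and models with ipTM above 0.85 will be inspected for clashes and incomplete symmetry.

Reporting. After checking agreement at comparable concentrations, we will tabulate all species alongside concentration, buffer, redox state and variant. Proteins with column data alone will receive an apparent mass and a provisional stoichiometry.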